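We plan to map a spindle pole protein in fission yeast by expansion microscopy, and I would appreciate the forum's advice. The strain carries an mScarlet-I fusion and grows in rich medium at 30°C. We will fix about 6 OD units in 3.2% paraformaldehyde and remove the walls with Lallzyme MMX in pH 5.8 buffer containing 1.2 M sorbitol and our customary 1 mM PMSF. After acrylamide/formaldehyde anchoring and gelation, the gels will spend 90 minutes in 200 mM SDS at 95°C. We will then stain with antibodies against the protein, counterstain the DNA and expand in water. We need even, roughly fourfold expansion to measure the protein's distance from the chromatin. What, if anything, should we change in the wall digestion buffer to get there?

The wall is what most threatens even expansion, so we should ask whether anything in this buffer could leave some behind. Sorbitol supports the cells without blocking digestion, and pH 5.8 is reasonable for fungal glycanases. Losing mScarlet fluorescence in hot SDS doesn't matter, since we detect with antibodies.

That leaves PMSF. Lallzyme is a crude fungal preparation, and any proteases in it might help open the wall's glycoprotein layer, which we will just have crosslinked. But does any step in our protocol actually depend on those proteases? Two things must give way before a cell can expand: the wall and the crosslinked protein inside it. The wall gets its strength from glucans, and the enzymes that cut them don't use the catalytic serine that PMSF attacks. The proteins, including those in the wall, will spend 90 minutes in 200 mM SDS at 95°C. That unfolds and separates them without any enzyme, so an inhibitor added earlier can't interfere. A stray protease might matter if we were relying on a very mild digestion to soften the cells, but here it would have little left to contribute. We also have no reason to encourage cleavage of a protein that our antibodies must still recognize.

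So we should leave the buffer as it is, with the sorbitol, pH 5.8 and 1 mM PMSF. We can be fairly confident of even, roughly fourfold expansion, provided the Lallzyme digestion runs to completion. As routine checks, we would confirm wall loss under the microscope before gelation and calibrate our distances against nuclear diameter before and after expansion.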